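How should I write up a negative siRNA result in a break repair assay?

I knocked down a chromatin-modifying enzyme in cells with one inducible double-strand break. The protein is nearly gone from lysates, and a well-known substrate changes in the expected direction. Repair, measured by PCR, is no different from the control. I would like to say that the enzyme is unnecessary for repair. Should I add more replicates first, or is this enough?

Best answer: Spend the effort on finding out whether the enzyme still reaches the break. Modifying a substrate throughout a cell can take a lot of enzyme, whereas serving one site may take very little. Your leftover protein could fail at the first job and still manage the second. More replicates would only measure that ambiguous situation more precisely.

Here is what to run.

1. Treat knockdown and non-targeting cells identically. Choose harvest times from that control, because transfection may alter when the enzyme appears.
2. Harvest before cutting, when induction stops, and across repair, say 4, 16, and 24 hours on. Keep the late samples, since delayed recruitment looks like absence early on. Take your western and repair PCR from these same harvests, and check that cutting is similar.
3. Do chromatin immunoprecipitation for the enzyme and the histone mark it controls, plus IgG and total histone. Use the same antibodies for both conditions.
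4. Amplify a remote locus and a region just to one side of the break. Primers spanning the cut would miss broken DNA.
5. Work in percent input, subtract IgG, and divide the knockdown enzyme signal by the control value at each time. This is residual occupancy. Skip times when the control is barely above background, and use uncut cells to identify recruitment.
6. Normalize the mark to total histone and see whether it agrees. A well-depleted deacetylase, for example, should remain near background while acetylation remains high. If it turns up late and acetylation drops, suspect residual activity.

Unless both readouts show sustained suppression, write that repair did not change at this level of depletion and that the requirement is still open. If the enzyme gets through, try a knockout, degron, or catalytic inhibitor and check the site again. An inhibited enzyme may still bind, so the mark matters most there. Losing some other response, such as recruitment of a partner, does not show that you depleted enough to test repair.

The evidence behind this advice is narrow and gives no safe knockdown percentage, so measure your own locus.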